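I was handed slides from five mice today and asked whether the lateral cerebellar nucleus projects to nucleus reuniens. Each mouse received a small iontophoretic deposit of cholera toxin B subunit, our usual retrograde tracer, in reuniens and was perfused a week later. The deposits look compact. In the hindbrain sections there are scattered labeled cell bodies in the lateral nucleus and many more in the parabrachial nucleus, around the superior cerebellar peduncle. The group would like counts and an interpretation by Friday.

The parabrachial cells made me pause. They would matter if we had put AAV1-Cre into the cerebellar nuclei, because that virus can infect parabrachial neurons even when the spot looks contained, probably by traveling along the peduncle. Labeling in reuniens could then come from either structure.

But our tracer went into reuniens, and nothing was injected near the cerebellum. It travels back from axons to their own cell bodies, so I can see each source separately. The parabrachial cells are an expected input to reuniens, and they cannot account for tracer inside cerebellar neurons. I have no reason to reject a brain because of them, and the standard retrograde analysis will do.

1. I will outline each deposit on the atlas and inspect the pipette track. As with any retrograde experiment, I will use only cases confined to the target, since other thalamic nuclei have their own inputs.

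2. I will draw the borders of the cerebellar nuclei from the counterstain with the tracer channel hidden, so that the labeling does not influence my boundaries.

3. I will count a neuron when it has clear cytoplasmic tracer around a visible nucleus, checking an unused channel for autofluorescence.

4. I will sample both sides at the same section interval in every brain and report the counts by mouse, with each deposit drawn alongside.

5. I will list the parabrachial cells separately as another input population.

If well-placed deposits consistently label lateral nucleus neurons, I will tell the group on Friday that the material supports a projection to reuniens, and I will describe it as sparse if the counts are low. Synaptic strength would be a question for a recording experiment.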